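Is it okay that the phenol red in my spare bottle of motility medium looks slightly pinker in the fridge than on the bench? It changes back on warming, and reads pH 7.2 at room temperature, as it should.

Yes, that's fine. The pH of many buffers rises slightly as they cool, and the dye's own equilibrium shifts with temperature too, so a pinker shade in the fridge is expected.

Since it changes back and reads 7.2 at room temperature, go ahead and use it. Just let it reach your assay temperature first, because cold medium slows swimming.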